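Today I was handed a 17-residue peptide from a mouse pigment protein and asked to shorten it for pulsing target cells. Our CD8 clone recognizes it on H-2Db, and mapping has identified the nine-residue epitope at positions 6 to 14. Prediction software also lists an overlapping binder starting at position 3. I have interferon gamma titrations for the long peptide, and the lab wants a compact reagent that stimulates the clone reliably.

Would I lose anything by dropping the upstream residues? That concern arises with class II molecules, whose open groove lets the peptide extend beyond the core, and where native residues out to four positions upstream can add considerable potency. But H-2Db is class I. Its groove is closed at the ends and normally holds the short epitope by its termini, so longer peptides generally need trimming first. I will order positions 6 to 14 with free termini and run the usual titration against the long peptide to choose a pulsing concentration.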